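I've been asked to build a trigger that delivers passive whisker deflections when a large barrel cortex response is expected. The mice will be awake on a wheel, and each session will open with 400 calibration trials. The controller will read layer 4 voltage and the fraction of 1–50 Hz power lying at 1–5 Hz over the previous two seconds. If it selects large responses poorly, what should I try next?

The controller sees the world through a definition made for different circumstances. Whenever such a definition gives the same value to states that behave differently, no decision rule downstream can tell them apart.

The 1–5 Hz fraction was meant for anesthetized cortex. In awake mice it leaves predictive information unused, probably because activity well above 5 Hz also changes with state. My trigger would confuse favorable and unfavorable moments, and I might abandon a workable experiment. A neural network couldn't restore what its input omits, and further channels don't improve prediction in this preparation.

The next thing to try is therefore a fitted numerator band, which offline explains about half as much variance again. I'll set aside 120 calibration trials and run five-fold cross-validation on the other 280, comparing a few lower limits from 1 Hz with upper limits from 5 to at least 40 Hz. After comparing the winner with 1–5 Hz on the spare trials, I'll freeze it for that session. If there is no time for the search, I'll start with 1–27 Hz. The online benefit still needs checking, by seeing whether triggered responses become larger than with the old band.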